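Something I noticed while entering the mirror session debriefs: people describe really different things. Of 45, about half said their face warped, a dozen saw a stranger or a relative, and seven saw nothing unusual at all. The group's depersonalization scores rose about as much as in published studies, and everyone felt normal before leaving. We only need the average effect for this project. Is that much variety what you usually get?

Yes, that much variety is normal for mirror gazing. Distortions of one's own face are usually the commonest report, while a smaller share of people see a stranger, a relative or sometimes an animal or monstrous face. The proportions shift with the lighting, the duration and how you ask, and seven out of 45 seeing nothing unusual is no cause for concern.

The likely reason is that steady gazing in dim light makes facial features fade and drop out, and people differ in how their visual system fills the gaps. They also describe similar experiences differently, so one person's warped face may be another's stranger. What they see is only a rough guide to depersonalization, since someone can feel detached without any visual change, or watch their face distort and feel quite like themselves.

Your scores rose by the expected amount and everyone recovered, so the induction did its job and you can go ahead with the average effect. For the analysis and write-up, I'd do the following:

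- Keep all 45 in, including the seven who saw nothing. Dropping people because of how they responded would bias your estimate, probably upward.
- Report the mean change with its confidence interval, or the difference in change between groups if you have a control condition.
- Give the debrief counts in one descriptive sentence, and say whether the categories could overlap. The subgroups are too small to compare usefully, and your question doesn't need them.
- Mention that everyone felt normal before leaving, as reviewers and ethics committees like to see that.

While you're still entering the debriefs, keep each person's own words in a column beside your category code. It takes little extra time and saves going back to the forms if anyone asks how you classified them.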